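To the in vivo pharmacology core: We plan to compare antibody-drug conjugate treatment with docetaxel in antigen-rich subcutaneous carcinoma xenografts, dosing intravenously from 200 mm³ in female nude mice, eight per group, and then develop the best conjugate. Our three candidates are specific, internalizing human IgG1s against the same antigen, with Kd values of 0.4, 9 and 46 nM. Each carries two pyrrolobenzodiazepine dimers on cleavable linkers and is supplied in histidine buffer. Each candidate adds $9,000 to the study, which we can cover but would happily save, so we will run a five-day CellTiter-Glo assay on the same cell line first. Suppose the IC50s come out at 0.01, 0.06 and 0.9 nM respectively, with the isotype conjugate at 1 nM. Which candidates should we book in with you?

It is tempting to book the 0.4 nM antibody and discard the 46 nM one as no better than the isotype. Before we do, let's ask what the plate measures. Assuming simple equilibrium binding, the three IC50s correspond to roughly 2.4%, 0.7% and 1.9% receptor occupancy. All three therefore kill at broadly similar, low occupancy, and the ranking largely repeats their affinities.

Does matching the isotype mean the weakest cannot deliver its payload? Scaling from the other two, we would expect its targeted IC50 to be around 0.3 to 1.2 nM. That is just where five days of nonspecific exposure kills anyway, so the assay cannot distinguish failed targeting from targeting that needs a higher concentration.

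Would a mouse supply that concentration? Assuming a typical dose of 0.3 to 1 mg/kg and 50 mL/kg of plasma, we start at about 40 to 130 nM. Tumor levels will be lower, but little occupancy seems necessary, and abundant antigen with bivalent binding can retain even a modest binder, as it cannot an isotype.

We also need the drug to spread through a 200 mm³ tumor. Tight, internalizing binders tend to be captured near vessels, and pyrrolobenzodiazepine toxicity limits our ability to overcome that by raising the dose. Our best candidate on plastic therefore risks overloading nearby cells while a weaker one reaches more of them. Payload released from the cleavable linker can diffuse to neighbors and soften this effect, but we cannot assume it erases it. Nor can we assume that 9 nM is weak enough to escape it.

We can be fairly confident that these results would not justify eliminating any candidate, though the winner remains uncertain. Since we can afford it and are choosing what to develop, we should book all three.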